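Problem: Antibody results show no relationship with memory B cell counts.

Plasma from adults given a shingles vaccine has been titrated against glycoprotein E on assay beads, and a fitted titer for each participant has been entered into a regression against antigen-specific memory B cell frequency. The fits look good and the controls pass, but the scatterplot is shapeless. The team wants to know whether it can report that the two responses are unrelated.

Likely cause to exclude: Bead titrations of plasma can top out at levels that differ by orders of magnitude, and those levels can reflect how much antibody is present. A fitted midpoint titer (EC50) ignores them, since scaling a whole curve up or down leaves its midpoint in place. Participants with low curves are overrated, and the scrambled order can conceal a real association.

Diagnosis: Return to the fluorescence values and superimpose weak, middling and strong samples. Turn off any scaling to individual maxima and any shared upper limit in the fit. Widely separated plateaus mean the antibody variable needs rebuilding. A common plateau with mainly lateral shifts means EC50 is reasonable and the explanation lies elsewhere.

Remedy:

1. Confirm that the titrations are adequate, such as eight fourfold steps beginning at 1/25, with antigen-free control beads in every well. Repeat them if necessary.
2. Replace each titer with the area under the control-subtracted curve, integrating across the same span of log dilution for all participants. This restores the missing height and is the essential correction.
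3. Derive log(antigen-bead signal / control-bead signal) at one dilution too. Seek high signal and little replicate scatter, starting at 1/100, since concentrated plasma risks noise and prozone effects. Keep readings that lie on a participant's own plateau. Dilute further where strong samples meet at one bead or detector maximum.
4. Check for drift using a positive pool titrated on each plate, which also permits calibration to a reference standard.
5. Measure a subset with an independent quantitative antibody assay. Compare all readouts with it by Spearman correlation, and inspect the plots for compression of high values. If one dilution equals the area in performance, later batches need no titration.
6. Select the readout on that agreement, and only then repeat the B cell analysis, preferably using ranks.

Limits: The evidence is from one laboratory and does not explain why plateaus vary, which makes step 5 necessary. The new values are semiquantitative, and the association may still prove absent.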